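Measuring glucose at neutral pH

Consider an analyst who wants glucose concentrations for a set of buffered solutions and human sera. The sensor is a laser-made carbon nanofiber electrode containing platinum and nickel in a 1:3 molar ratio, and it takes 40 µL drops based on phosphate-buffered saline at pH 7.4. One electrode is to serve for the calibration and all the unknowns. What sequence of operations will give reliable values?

The sensor works in two stages. A negative pulse makes platinum generate hydroxide locally, after which oxidized nickel can oxidize glucose. It is tempting to suppose that the pulse also renews the surface, but the oxidation current diminishes with repeated scanning all the same. Unknowns measured late can thus be underestimated. This decline occurs at 10 mM glucose, and its extent may differ at lower concentrations.

A complete cycle therefore has four steps, with all potentials referred to Ag/AgCl.

1. Apply −0.9 V to the unstirred drop for 20 s.
2. Sweep at once from 0 to +0.8 V and back. A sensible starting rate is 50 mV/s.
3. Hold at −0.2 V for 60 s in that same solution.
4. Exchange the solution.

The third step matters most for reuse, and neither 0 nor +0.2 V serves as well. It possibly frees gluconate bound to nickel, though it may instead reset the nickel oxide or the local pH. The brief anodic cleaning customary for other sensors belongs chiefly to those in which platinum or gold itself oxidizes the glucose.

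Prepare a new electrode by running five cycles, each in fresh buffer, then measure buffer standards. Plot R = |anodic current near +0.7 V / cathodic current near +0.5 V| against concentration. This ratio extends linearity to roughly 4 mM, compared with 0.5 mM for the anodic current. Its detection limit is about five times poorer, near 0.3 mM, so very dilute samples are better read from anodic current. Always inspect the separate currents, since their ratio can stay level while both fall.

Serum must be diluted fivefold in buffer and the result multiplied by five. Undiluted serum gives only about a fifth of the true value, which a stronger pulse does not correct. Include controls for urate, ascorbate and added salt, expecting only slight interference. From the first standard to the last unknown, end every scan with the hold before changing the drop.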